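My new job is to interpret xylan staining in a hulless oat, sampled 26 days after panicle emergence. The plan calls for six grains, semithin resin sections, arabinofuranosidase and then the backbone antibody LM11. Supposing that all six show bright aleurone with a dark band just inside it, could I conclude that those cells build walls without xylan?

That would turn a failure to bind into proof of absence. An inaccessible site gives the same result, and gives it reproducibly. Some histidine-tagged proteins flow past the nickel resin that should grab them, possibly because their tags are hidden.

Here LM11 does the grabbing, and the enzyme clears only arabinose from its path. At this stage in oat, three or four subaleurone layers stay dark after digestion but stain strongly after alkali, probably as acetyl groups come off. I'd be denying xylan to walls that contain it.

So I couldn't conclude that. I'll first swell neighboring sections in 2 M urea for half an hour, rinse, and try 0.1 M NaOH for 30–60 minutes. Once they're washed neutral and labeled, I'll reexamine the band at the same exposure.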